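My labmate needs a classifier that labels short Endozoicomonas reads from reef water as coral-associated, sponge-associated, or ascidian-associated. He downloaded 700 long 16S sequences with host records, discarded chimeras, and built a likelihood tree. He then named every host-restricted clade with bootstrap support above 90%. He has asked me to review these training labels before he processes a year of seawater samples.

Most people would likewise train on well-supported clades from one pooled tree. However, Endozoicomonas genomes can contain divergent 16S copies, so these labels may describe copy types that were sampled unevenly among hosts. The classifier would inherit that mistake.

He should first align the downloads with individual copies from complete genomes and locate recurring blocks that differ within strains. Those positions let him type every reference, set aside ambiguous ones, and retain the commonest type. Around a third may drop out, so he should tally losses by host and treat any substantial second type separately.

Next he should realign with outgroups and infer likelihood, parsimony, and Bayesian trees. Since something like two-thirds of splits can still conflict, only host clades in their strict consensus deserve labels, and only for broad host groups.

Finally, he should remove other copy types from the seawater reads, flag reads that miss the diagnostic positions, and run a naive Bayesian classifier at 80% confidence. An unassigned read may simply carry too little information.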